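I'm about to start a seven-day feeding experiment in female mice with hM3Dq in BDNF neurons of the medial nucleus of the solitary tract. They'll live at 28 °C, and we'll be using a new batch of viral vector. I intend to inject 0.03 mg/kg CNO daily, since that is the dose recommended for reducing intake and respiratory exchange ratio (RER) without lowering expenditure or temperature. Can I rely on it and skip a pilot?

The dose that separates reduced feeding from general suppression has to be established for each preparation. Your figure applies to males at 22 °C, in which raising CNO towards 1 mg/kg also lowers energy expenditure and body temperature. You are changing sex, housing temperature, dosing schedule and possibly expression level, so 0.03 mg/kg could prove suitable, ineffective or suppressive. Food records alone won't reveal suppression.

1. In your females at 28 °C, test intraperitoneal saline against 0.03, 0.1, 0.3 and 1 mg/kg.
2. Track expenditure and temperature with intake and RER, looking closely at the hours just after injection.
3. Put receptor-negative littermates through the same series. Suppression shared equally by both groups suggests CNO itself, while suppression limited to hM3Dq animals suggests the neurons.
4. Take forward an effective dose that spares both measures, and keep monitoring them across the seven days.

If every effective dose suppresses the mice, describe the feeding and RER changes together with that suppression. Run the pilot before committing the main cohort.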